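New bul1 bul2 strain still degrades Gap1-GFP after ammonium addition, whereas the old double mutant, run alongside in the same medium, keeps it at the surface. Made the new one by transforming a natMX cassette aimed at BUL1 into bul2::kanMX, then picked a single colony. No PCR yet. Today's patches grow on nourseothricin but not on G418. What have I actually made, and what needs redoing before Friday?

You have most likely swapped the marker and made bul2::natMX, leaving BUL1 intact. The kanMX and natMX cassettes share the TEF promoter and terminator, which offer much more homology than short targeting arms. That explains both the lost G418 resistance and the Gap1 degradation, since Bul1 alone is sufficient.

The BUL1 deletion needs redoing, unless a correct colony is already on your plate.

1. Today, replica plate or patch the remaining transformants onto YPD with 200 µg/ml G418 and 100 µg/ml nourseothricin. Also patch the bul2::kanMX parent on G418 alone to check the plates and the starting strain.
2. Run colony PCR on the current strain and any candidates. Pair a primer upstream of each gene, outside the targeting arms, with one inside the nat coding region, since TEF primers cannot distinguish the markers. A swap gives a nat junction at BUL2 and retains an internal BUL1 product.
3. Start an overnight culture of the parent tonight, so you can retransform tomorrow if needed. Allow three to four hours of recovery in YPD, then select on both drugs, which excludes simple swaps.
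4. Streak two or three doubly resistant clones to single colonies. Confirm both BUL1 junctions and the absence of both coding sequences, because double resistance alone does not prove correct targeting.
5. Repeat the ammonium shift with the old double mutant and the bul2 parent alongside.

If correct integrants are scarce, use 300 to 500 bp homology arms or a marker without TEF sequences. You could also amplify the bul1 deletion with its flanks from the old double mutant, provided its marker is compatible.

A fresh transformation takes two to three days to give colonies, so PCR-checked candidates are a realistic best case for Friday. If you need Gap1 data by then, use the old double mutant. Should you select on synthetic medium to keep a plasmid, replace ammonium sulfate with glutamate, as it weakens selection with both drugs.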